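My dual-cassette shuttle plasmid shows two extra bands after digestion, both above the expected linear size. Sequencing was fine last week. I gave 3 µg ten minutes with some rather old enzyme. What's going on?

This is most likely an incomplete digest. Ten minutes is short for 3 µg, especially with tired enzyme. Nicked circular plasmid runs above the linear form, and uncut or partly cut dimers could supply the second band.

Repeat with 500 ng in 30 µl, using 10 units of fresh enzyme for an hour in the recommended buffer. Run it on a 0.7% gel beside uncut plasmid and a matching digest with the old enzyme, then read it this way:

1. If the extra bands disappear, the plasmid is fine. Discard the old enzyme if only its lane still has them.
2. If they persist and match the uncut lane, suspect salt or ethanol carryover, or a blocked site. Column clean the DNA and check the enzyme's Dam and Dcm sensitivity.
3. If they appear only after digestion, enzyme may be staying bound to the DNA. Add loading dye containing SDS and heat at 65°C for ten minutes.

If they survive all that, try a different single cutter and send this prep for whole-plasmid sequencing. Repeated promoters or polyA signals can recombine, and Sanger reads across the inserts can miss it. A rearranged prep is best replaced from a fresh colony.

For the full 3 µg, use about 30 units in 60 µl for one to two hours, keeping enzyme below a tenth of the volume.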